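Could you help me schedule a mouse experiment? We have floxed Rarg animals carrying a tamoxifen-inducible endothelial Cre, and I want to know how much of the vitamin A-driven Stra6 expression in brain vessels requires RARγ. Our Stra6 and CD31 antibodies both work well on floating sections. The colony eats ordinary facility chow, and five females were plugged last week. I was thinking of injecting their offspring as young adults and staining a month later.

Start with those pregnant females, because the receptor must be gone before vitamin A induces Stra6. Chow supplies around 15,000 IU/kg, and expression established on it can outlast deletion by weeks. You could mistake that remainder for RARγ independence, and a longer wait is no dependable cure.

1. Move the dams to vitamin A-free food at embryonic day 14 and continue through nursing. Starting at weaning is untested, and liver stores may defeat it.
2. Wean onto the same food at three weeks, watching growth and health.
3. At four weeks, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days.
4. At five weeks, switch six or seven mice per genotype to a matched diet with 14,000 IU/kg vitamin A. This brings back the control signal you need for comparison. Keep additional mice of both genotypes depleted, and rear some continuously supplemented controls.
5. At six weeks, perfuse and collect brains with the brainstem attached.
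6. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the percentage of CD31-positive vessel length positive for Stra6. Score strong and weak staining separately, expecting the difference mainly in strong staining. Meninges and choroid plexus should stain on either diet.
7. Check that depleted mice have little signal and that refed controls match supplemented ones. If not, adjust the depletion or refeeding period.
8. For each genotype, take induction as refed minus depleted signal. Dependence is 1 − (knockout induction / control induction). Verify deletion before crediting other receptors with anything left.

This tells you what switching Stra6 on requires, and maintenance could work differently. The evidence for the schedule is limited to immunostaining, with lingering protein a plausible but unmeasured explanation. To examine maintenance yourself, inject some chow-reared pups at weaning and collect them at ten weeks.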